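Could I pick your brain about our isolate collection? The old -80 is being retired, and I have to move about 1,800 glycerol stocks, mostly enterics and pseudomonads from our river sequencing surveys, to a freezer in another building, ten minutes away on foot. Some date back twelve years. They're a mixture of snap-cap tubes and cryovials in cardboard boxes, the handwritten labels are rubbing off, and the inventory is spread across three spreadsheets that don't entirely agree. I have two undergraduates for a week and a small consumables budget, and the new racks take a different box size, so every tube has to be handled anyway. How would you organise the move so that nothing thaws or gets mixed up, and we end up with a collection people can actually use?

I'd rebox and relabel on dry ice beside the old freezer, then carry finished boxes across. Allow one day to prepare, three at 600 tubes each, and one for checking.

- Merge the spreadsheets first, keeping the originals and flagging conflicts. Assign each tube a unique number and preprint cryogenic labels rated for application to frozen tubes, testing a few overnight.
- Have the new freezer cold and alarmed, and prechill the numbered boxes. Budget roughly 10 to 15 kg of dry ice daily.
- Photograph each old box before disturbing it, since position may identify an illegible tube. Read labels before wiping off frost, and avoid ethanol.
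- Work on one box at a time, with both old and new bedded in dry ice. One student labels and moves, while the other reads back and records the old label, old position and new position. Swap hourly.
- Put doubtful tubes in a quarantine box to resolve later.
- Carry boxes on dry ice in a vented cooler. Work with good ventilation, insulated gloves and eye protection, as snap-caps can pop.

On Friday, audit five positions per box and streak about 30 stocks from frozen scrapes, favouring the oldest. Remake damaged or poorly growing stocks in cryovials later. Keep one master inventory with a named owner and links to the sequence data, and archive the other three.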